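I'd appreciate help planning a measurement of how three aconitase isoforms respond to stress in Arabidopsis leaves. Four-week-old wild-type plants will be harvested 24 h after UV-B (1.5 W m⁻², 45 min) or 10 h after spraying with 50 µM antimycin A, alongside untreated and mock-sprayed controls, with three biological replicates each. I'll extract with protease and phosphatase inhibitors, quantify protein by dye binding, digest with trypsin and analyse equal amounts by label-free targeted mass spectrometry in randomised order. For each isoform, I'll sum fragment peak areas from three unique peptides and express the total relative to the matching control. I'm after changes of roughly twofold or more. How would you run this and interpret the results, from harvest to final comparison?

Let's start with the leaves. We take the same leaf positions, freeze them immediately, and harvest each control alongside its treatment, since the 10 h and 24 h samples may fall at different times of day. The antimycin mock gets the same solvent and surfactant. We grind cold, extract under denaturing conditions to recover both mitochondrial and cytosolic protein, and use a dye assay compatible with the buffer.

Could the protease inhibitors carry over and suppress trypsin? They could, but precipitation or bead cleanup removes them. We then reduce, alkylate, digest and desalt equal amounts, and inject in randomised order with a pooled sample at intervals to track drift.

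Next, could a peptide change without its protein changing? Stress-induced phosphorylation or oxidation removes signal from the unmodified form. For that alone to halve our sum, half of the combined signal would have to be modified, which is unlikely across three sensibly chosen peptides. We avoid known modification sites, including Ser91 of aconitase 3, along with targeting sequences and, where possible, methionine and cysteine. We also check that fragments co-elute in consistent ratios and that the three peptides agree.

Finally, our denominator is total protein, so Rubisco loss could make aconitase appear to rise. If Rubisco is roughly 40% of the protein, losing a quarter of it inflates everything else by only about 11%. That is well short of twofold.

So we can run this as planned. For each isoform, we sum the same fragments in every sample, take logarithms, and compare UV-B with untreated plants and antimycin with mock, reporting fold changes with confidence intervals. A consistent twofold shift means that isoform's abundance has changed relative to total leaf protein. We can compare fold changes between isoforms, but raw areas won't rank their amounts because peptides ionise differently, and abundance alone won't establish enzyme activity.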